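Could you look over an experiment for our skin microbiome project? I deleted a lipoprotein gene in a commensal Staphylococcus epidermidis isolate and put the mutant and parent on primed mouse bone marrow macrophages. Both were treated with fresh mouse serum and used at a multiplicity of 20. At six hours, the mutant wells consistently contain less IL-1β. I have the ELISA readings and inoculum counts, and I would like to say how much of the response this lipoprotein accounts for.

First establish how many bacteria of each strain got inside. A multiplicity of 20 describes only what you offered. If ingestion drives release and the mutant enters less readily, your gap overstates the lipoprotein's role. If serum favors ingestion of the mutant, the extra cargo could be covering up a larger defect.

Set up the two strains side by side, each with and without serum treatment. Keep plating your inocula, and check that both grow similarly in the macrophage medium. Spin them briefly onto the cells, wait about half an hour, and give an hour of an antibiotic that you have shown kills both outside cells.

Wash one set of wells, lyse gently and plate. Multiply the recovered colony-forming units (CFU) by 100 and divide by inoculum CFU for percent uptake. Leave another set in antibiotic until six hours, then collect supernatant and plate those very wells. Their CFU, as a percentage of initial intracellular CFU, gives survival.

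Fast killing makes plates underreport ingestion, so also label bacteria on coverslips in different colors before and after permeabilization. Count those bearing only the later label as internal.

The most informative addition is cytochalasin D. Include treated and untreated wells for all four combinations of strain and serum, and confirm on coverslips that entry stopped. If IL-1β holds steady, uptake does not explain your gap, however different the counts are. Bacteria can signal from outside, and dependence on ingestion varies between systems.

If IL-1β falls, run several inocula and compare strains where their internal loads coincide. The deficit there is the one to report. Stay within each serum condition, because opsonization can dampen release even while raising uptake, and avoid IL-1β/CFU ratios, which assume proportionality. Should the gap close with survival also alike, you have no detectable contribution at comparable load, although other stimuli could be compensating.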